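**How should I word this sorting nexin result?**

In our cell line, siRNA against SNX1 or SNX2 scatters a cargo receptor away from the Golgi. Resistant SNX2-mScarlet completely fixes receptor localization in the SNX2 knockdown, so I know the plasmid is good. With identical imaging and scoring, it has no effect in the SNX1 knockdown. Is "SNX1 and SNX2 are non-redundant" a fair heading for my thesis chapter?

**Best answer**

That heading needs a repeat with untagged SNX2. You have shown that the fusion retains enough function to do SNX2's job. Filling in for SNX1 might take more activity, or a binding surface that mScarlet obstructs. Native SNX2 could therefore succeed where your fusion fails, even with identical scoring.

1. Clone siRNA-resistant SNX1 and SNX2 with nothing attached. Produce mScarlet separately from the same plasmid, for example through an IRES, so you can still find expressing cells.
2. In each knockdown, run marker alone, untagged SNX1, untagged SNX2 and your fusion side by side. Include cells given control siRNA.
3. Blot with antibodies against the nexins themselves. If the fusion is scarcer than untagged SNX2, bring their levels closer before blaming the tag.
4. Across independent repeats, compare each rescue with the unrescued knockdown to see whether it helped, and with control cells to see whether recovery is complete.
5. Look hardest at untagged SNX2 in the SNX1 knockdown. If it rescues, SNX2 can replace SNX1 at that expression level, whatever the fusion did. If it fails despite good expression and self-rescue, and SNX1 works, you have evidence for an SNX1-specific function.
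6. Assess the opposite direction and any other phenotype independently. Replacement can work one way only, or fix one defect and leave another.

You may well get the same answer, as tags are often harmless. The evidence for this trap is narrow, its mechanism is unsettled, and expression differences may contribute. It also concerns only failures: had your fusion rescued SNX1 loss, that would have demonstrated substitution.

If you must submit first, write: "SNX2-mScarlet corrected loss of SNX2 but not SNX1. Interference from the tag has not been excluded, so replacement by native SNX2 remains an open question."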